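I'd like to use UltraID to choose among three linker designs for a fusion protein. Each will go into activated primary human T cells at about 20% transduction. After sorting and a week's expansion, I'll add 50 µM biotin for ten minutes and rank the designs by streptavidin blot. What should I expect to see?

Best answer: Your ranking rests on a single exposure worked out in other cells. When an input is too weak for the system receiving it, good and bad performers alike sit at background. Biochemists meet this with the enzyme CaMKII: the spin that collects its alpha clusters misses most beta clusters, probably because they're smaller or less dense.

Your pulse is that spin, and you may well see only endogenous biotinylated bands and reject three usable designs.

The cell-line pulse can give no detectable labeling in expanded primary T cells. Start with 500 µM biotin for 16 hours in their ordinary biotin-containing medium. Add a two-hour set if the winner is meant for time courses, and compare each design with its own no-added-biotin lane before ranking.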